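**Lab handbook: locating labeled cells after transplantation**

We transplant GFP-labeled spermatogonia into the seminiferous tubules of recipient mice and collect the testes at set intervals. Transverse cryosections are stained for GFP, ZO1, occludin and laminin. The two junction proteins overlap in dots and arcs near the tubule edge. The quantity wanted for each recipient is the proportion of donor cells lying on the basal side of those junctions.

Most people would start by scoring cells directly in the cross-sections, and that is the right approach. Sections mislead when basal dots are taken as evidence of a continuous junctional mesh, because broken and intact meshes can look alike edge-on. That question requires surface views of whole tubules. Here the measurement is basal versus adluminal position, which a transverse cut displays well.

1. **Code the slides.** Knowing the collection time could influence decisions about borderline cells.
2. **Select nearly round tubule profiles by a fixed sampling rule.** Oblique cuts distort the distance between the wall and the lumen.
3. **Use well-separated sections.** This samples more of the testis and avoids counting a cell twice.
4. **Check a section from an untransplanted testis.** It shows how much autofluorescence could be mistaken for GFP.
5. **Add a nuclear stain and acquire thin optical sections with constant settings.** Thick images can superimpose a cell on junctions at another depth.
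6. **Trace the laminin signal and find the junction staining beside each donor cell.** Local landmarks matter because the junctions arch over basal germ cells.
7. **Classify each cell.** Call it basal if it lies between the basement membrane and the junctions, and adluminal or luminal if it lies beyond them. Mark it uncertain if it straddles the junctions or lacks a nearby landmark, since forced calls introduce bias.
8. **Divide basal donor cells by all classified donor cells for each recipient.** The mouse is the independent unit. Give the uncertain count too, so that readers can judge its influence.
9. **Compare recipients across collection times and report the result as cell position.** That is what these images measure, and no additional preparation is needed.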